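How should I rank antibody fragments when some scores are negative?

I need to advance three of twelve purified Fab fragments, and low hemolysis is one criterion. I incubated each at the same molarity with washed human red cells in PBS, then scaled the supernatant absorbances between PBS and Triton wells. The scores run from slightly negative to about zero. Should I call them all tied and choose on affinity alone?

Fix the zero before ranking. Those negative scores suggest that added protein is protecting washed cells from the lysis they suffer in plain PBS. A fragment scoring zero could therefore be weakly hemolytic.

Rerun the panel alongside equimolar bovine serum albumin (BSA) in the same buffer. Score the absorbances as 100 × (A_Fab − A_BSA) / (A_Triton − A_BSA), keeping PBS as a separate readout. A shared new baseline will not itself change the order, but it can change which fragments pass. Before dropping a borderline candidate, check its dose response and a second inert protein.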